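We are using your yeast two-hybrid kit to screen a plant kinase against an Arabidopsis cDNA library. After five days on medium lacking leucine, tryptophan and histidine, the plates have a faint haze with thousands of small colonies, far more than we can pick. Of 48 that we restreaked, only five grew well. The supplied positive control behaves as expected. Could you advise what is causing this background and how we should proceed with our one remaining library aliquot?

The likeliest cause is leaky HIS3 expression, often increased by weak bait autoactivation. Dense plating can also contribute. Please save your last aliquot until you have set the selection conditions.

1. Plate yeast carrying bait plus empty prey vector at screening density on triple dropout with 0, 1, 2.5, 5, 10 and 25 mM 3-AT, a His3 inhibitor.
2. Choose the lowest concentration that suppresses background for a week, checking that the positive control still grows.
3. Screen at that concentration across about 50 large plates, picking colonies that reach 2 mm.

If background persists, add adenine selection if your strain supports it, or try a truncated bait.

Your five strong growers may be real interactors, so rescue their plasmids and retest against both bait and empty bait vector.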